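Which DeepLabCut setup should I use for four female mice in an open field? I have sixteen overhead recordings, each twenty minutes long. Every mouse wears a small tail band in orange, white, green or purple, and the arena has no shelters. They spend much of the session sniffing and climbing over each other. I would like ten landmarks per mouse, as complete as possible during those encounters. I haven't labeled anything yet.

Most people would choose a multi-animal project, but it has to assemble detected points into mice and link them across frames. When bodies overlap, it drops points and swaps identities, and extra labeling barely helps.

Since your mice are distinguishable and always in view, create a single-animal project (`multianimal=False`) with 40 body parts: `orange_nose`, `white_nose`, and so on. This mode predicts every named point in every frame, and even small bands let it learn whose point is whose.

Keep skeleton links within each mouse. Label all four in each frame, including lots of climbing, and add about 200 frames per round until held-out accuracy levels off.

The evidence for this is limited and comes from DeepLabCut 2.2.3, so hand-label separate crowded and uncrowded test scenes. Divide correct predictions (right mouse, right landmark, within your distance tolerance) by all hand-labeled points. Dividing by predicted points would hide the dropouts. Also look for sudden jumps and impossible body lengths, because always predicting can mean more misplaced points.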